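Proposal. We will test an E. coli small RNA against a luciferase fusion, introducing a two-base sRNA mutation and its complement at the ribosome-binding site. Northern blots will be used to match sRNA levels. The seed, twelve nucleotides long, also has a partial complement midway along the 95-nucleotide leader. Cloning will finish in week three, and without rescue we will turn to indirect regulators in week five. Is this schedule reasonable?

Review. Instability of the mutant sRNA is the obvious objection, but matching levels deals with it.

My concern is that the decision rests on altering a surface with two potential partners, since such changes commonly sever both interactions. A mutation used to separate the gene regulator YAP from its partner TEAD, for instance, also weakens association with SRF. Your mutation may similarly break two duplexes, of which you restore one. You could then spend months seeking an intermediary that doesn't exist.

Please move the decision point. Where one seed binds twice, neither failed rescue nor continued wild-type repression excludes the site you changed. In week one, search the leader and early coding region for every complement to the mutated segment, keeping weak and wobble matches. Allow cloning time to compensate each site alone and in combination, and test all reporters with both sRNAs and empty vector. Only if combined compensation also fails should you turn to misfolding, a wrong prediction or indirect control.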